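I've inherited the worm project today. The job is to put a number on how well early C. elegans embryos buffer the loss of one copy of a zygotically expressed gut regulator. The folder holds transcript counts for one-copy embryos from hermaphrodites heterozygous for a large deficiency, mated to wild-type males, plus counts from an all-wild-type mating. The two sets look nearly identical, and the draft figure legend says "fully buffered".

I can't keep that legend yet, because the mothers differ too. A hermaphrodite with many genes at half dose might make oocytes that push up zygotic expression, disguising partial buffering as full. I don't know whether this deficiency does so, and only reversing the cross will tell me.

I'll mate deficiency males to wild-type hermaphrodites, rerun the existing crosses alongside, and score confirmed cross-progeny. Each direction gives a ratio R of one-copy to two-copy means, with buffering equal to 2R − 1. I'll bootstrap embryos for the difference and show both, but my headline number will come from the deficiency fathers.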